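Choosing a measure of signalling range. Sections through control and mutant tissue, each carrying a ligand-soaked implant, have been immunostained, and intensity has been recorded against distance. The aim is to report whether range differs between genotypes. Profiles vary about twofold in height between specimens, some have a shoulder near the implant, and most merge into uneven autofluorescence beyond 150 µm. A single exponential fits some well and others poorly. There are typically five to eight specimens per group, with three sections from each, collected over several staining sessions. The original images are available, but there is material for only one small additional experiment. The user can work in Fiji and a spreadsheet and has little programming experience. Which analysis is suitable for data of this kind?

Use the distance at which background-subtracted intensity falls to half its value near the implant. This tolerates twofold height differences and needs no curve fitting.

In Fiji, draw a line about 50 µm wide outwards from the implant edge and export Plot Profile. In the spreadsheet, average into 5 µm bins, subtract background from comparable distant tissue, normalise to the first 20 µm and find the first sustained drop below 50%. Repeat at 25%, where background allows, to check whether shoulders drive the result.

Average the three sections, then compare specimens, reporting the genotype difference with a Welch 95% confidence interval. Plot by staining session too, and use the spare material to stain both genotypes together, including a control without primary antibody.

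If you stained the ligand, first compare unsaturated signal just inside the implant edge. If genotypes differ there, range may reflect implant depletion, which normalising cannot reliably correct, so report that and fix the spare specimens earlier.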